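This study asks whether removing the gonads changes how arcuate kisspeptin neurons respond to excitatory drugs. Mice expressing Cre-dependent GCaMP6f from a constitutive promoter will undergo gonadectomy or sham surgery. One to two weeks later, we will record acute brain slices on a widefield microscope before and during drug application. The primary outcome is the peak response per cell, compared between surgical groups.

Ordinarily, illumination would be set on controls and reused throughout, but that risks clipping the gonadectomized group's peaks. These neurons can be severalfold brighter at rest after gonadectomy, even without extra indicator protein or more frequent events. We will therefore pilot both groups with our strongest stimulus, checking for saturated pixels. If no common setting serves, we will fix exposure and gain and match baseline histograms by adjusting illumination, initially keeping the 90th percentile below about 30% of camera range. We will log delivered power and recheck every peak.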